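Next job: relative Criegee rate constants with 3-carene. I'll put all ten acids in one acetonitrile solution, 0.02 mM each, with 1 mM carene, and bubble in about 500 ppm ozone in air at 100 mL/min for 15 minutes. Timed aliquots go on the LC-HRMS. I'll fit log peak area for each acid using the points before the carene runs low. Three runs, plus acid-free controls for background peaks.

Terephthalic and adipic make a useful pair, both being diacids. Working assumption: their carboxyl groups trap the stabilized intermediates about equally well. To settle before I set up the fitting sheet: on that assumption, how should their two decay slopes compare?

I start from each acid disappearing at its rate constant times the Criegee concentration. Both share one solution, so they see the same Criegee history, and that cancels in the slope ratio even if the log plots curve. Each has two carboxyl groups, so the statistical factor cancels too. Different electrospray response factors only shift the intercepts.

What differs is that one is aromatic, so I wonder about hydroxyl radicals from decomposing Criegee intermediates. That loss would not necessarily cancel, and acid-free controls would not reveal it. But an acid at 0.02 mM captures hydroxyl at roughly 10⁵ per second at most, against about 10⁷ for the carene and at least a comparable rate for the 19 M acetonitrile. Each acid therefore gets a few tenths of a percent or less. With the hydroxyl yield probably well below one in solution, I estimate a loss of a micromolar or less. That would matter if trapping barely consumed the acids, but they are very efficient Criegee traps and carene is in fivefold excess over all ten, so I expect much larger losses. Neither acid reacts appreciably with ozone while carene remains.

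I also ask whether peak area tracks the two equally over time. Carene oxidation could give a product with adipic acid's formula, flattening its apparent decay, whereas a terephthalic mimic is unlikely. It would need to coelute and reach micromolar levels, and the acid-free runs should expose that. Solvent evaporation would flatten both slopes by the same amount, which preserves their equality.

So on the working assumption I expect essentially equal negative slopes, with a terephthalic-to-adipic ratio near one. I would fit both over the same early time points with free intercepts and apply no correction between them. Only when comparing per carboxyl group with the monoacids would I halve their slopes.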